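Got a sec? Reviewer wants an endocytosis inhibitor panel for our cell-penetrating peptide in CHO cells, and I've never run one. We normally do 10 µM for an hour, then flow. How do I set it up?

Keep your usual assay, add a 30-minute inhibitor pretreatment, and leave the drugs in during the peptide hour, since several wash out quickly. I'd use chlorpromazine at 10 µg/mL for clathrin, dynasore at 80 µM for dynamin, EIPA at 50 µM for macropinocytosis, and genistein at 200 µM for caveolar uptake. Methyl-β-cyclodextrin at 5 mM is worth adding if the reviewer mentioned cholesterol or rafts. Include matched vehicle, cells without peptide, and a prechilled 4 °C sample to show how much signal remains without endocytosis.

Seed 24-well plates to reach about 80% confluence, and run triplicates on three separate days. Use serum-free medium throughout the treatment, including controls, because serum binds dynasore. Afterwards, wash three times with heparin at about 0.5 mg/mL if your peptide is cationic, then trypsinise for five to ten minutes. Surface-bound peptide otherwise reads as uptake and hides inhibition. Add a viability dye and report the background-subtracted median fluorescence of live single cells as a percentage of vehicle.

Do one pilot first to check that the drugs work at tolerable doses. Labelled transferrin, at 25 µg/mL for ten minutes, checks chlorpromazine and dynasore. Use 70 kDa dextran at 0.5 mg/mL for EIPA, and BODIPY-lactosylceramide for genistein. Chlorpromazine is the likeliest to cause toxicity, so halve it if cells round up or viability falls below about 85%.

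I'd also run the panel at 2 µM peptide. At 10 µM, arginine-rich peptides can cross the plasma membrane directly, so you could see little inhibition even with working drugs. A quick look at live cells helps here, as puncta suggest endocytosis and diffuse cytosolic signal within minutes suggests direct entry. Avoid fixation, which can redistribute the peptide.

These inhibitors overlap, so describe the results as consistent with a pathway. If the reviewer wants firmer evidence, follow the strongest hit with a knockdown or dominant-negative construct.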